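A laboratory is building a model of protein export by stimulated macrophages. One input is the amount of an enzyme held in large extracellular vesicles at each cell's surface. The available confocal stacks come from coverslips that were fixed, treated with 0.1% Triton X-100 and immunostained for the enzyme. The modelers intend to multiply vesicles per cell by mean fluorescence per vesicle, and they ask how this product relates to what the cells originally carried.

Repeat the staining with 0.0015% SDS plus 0.0006% Triton X-100, and treat even the new counts as minimum values. The reason follows from how a vesicle becomes a counted spot.

Suppose a cell carries N enzyme-containing vesicles at fixation. A fraction r stays attached, and a fraction a of those stains detectably. The observed count is C = N × r × a.

Detergent raises a by admitting antibodies, but lowers r, probably because paraformaldehyde fixes lipids poorly and a membrane already separates vesicle from cell. Detachment can occur at just 0.01% SDS plus 0.004% Triton. With 0.1% Triton, r may be tiny although the cells remain, and the export estimate shrinks in proportion. The procedure must therefore protect r.

1. Fix with 4% paraformaldehyde in PBS for 45 minutes at 37 °C. Rinse gently and count vesicles per cell by transmitted light.
2. Combine 150 µL of 0.1% SDS, 60 µL of 0.1% Triton and 9.79 mL of PBS. Apply for 8 minutes at room temperature.
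3. Wash once with PBS, without shaking or pipetting onto cells.
4. Block in 5% serum, then give each antibody, primary and secondary, one hour. Omit detergent from these solutions and their washes.
5. Count vesicles above 0.5 µm in confocal stacks, excluding DAPI-positive bodies. Record the fraction of cells bearing vesicles, since secretion is unsynchronized.
6. Recount by transmitted light and divide by the first count to estimate r.

Expect r to be around one half. C/r then approximates N only if a is near one and enzyme-containing vesicles are lost as readily as others.

The recipe rests on one cell line and one marker, so confirm internal signal above isotype and no-detergent controls. If it is weak, increase detergent slightly, remembering that about sevenfold more can detach vesicles.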